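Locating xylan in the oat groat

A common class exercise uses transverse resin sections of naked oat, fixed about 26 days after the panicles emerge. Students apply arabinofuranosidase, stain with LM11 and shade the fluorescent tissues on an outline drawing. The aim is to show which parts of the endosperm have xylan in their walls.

A wall can contain xylan and still bind no antibody. Arabinose removal leaves three or four layers below the aleurone almost blank, whereas alkali reveals them clearly, probably by deacetylation. Before drawing, therefore, treat a neighboring section with 2 M urea for 30 minutes, wash, and apply NaOH. Pilot the dose, starting from 0.1 M for 30–60 minutes at room temperature. Rinse to neutrality, block and stain. Shade the drawing from this section. Support for the pattern is qualitative, so verify it by viewing both preparations at equal exposure.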